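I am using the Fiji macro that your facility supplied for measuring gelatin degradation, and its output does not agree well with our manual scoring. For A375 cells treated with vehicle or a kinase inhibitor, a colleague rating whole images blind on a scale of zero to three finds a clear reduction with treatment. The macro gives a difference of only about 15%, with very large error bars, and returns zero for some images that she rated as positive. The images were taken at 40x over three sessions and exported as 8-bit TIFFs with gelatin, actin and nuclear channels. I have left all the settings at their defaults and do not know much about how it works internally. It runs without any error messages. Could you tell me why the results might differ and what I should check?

The likeliest cause is a default threshold that doesn't suit your images. Gelatin brightness varies between sessions, so a fixed cutoff can miss faint holes and inflate the scatter, while your colleague adjusts by eye. I can't confirm that without seeing the code, so first overlay the macro's masks on about ten images, including the false zeros, and plot the results by session.

1. If holes are missed or results cluster by session, correct uneven illumination and divide each image by its intact gelatin intensity. Then try a cutoff around 70 to 80% of that level.
2. If brightness jumps between images, the 8-bit export may have rescaled each one. Use the original files through Bio-Formats.
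3. If only small holes vanish, lower the minimum particle size and check the calibration, since exports can lose the pixel size.
4. If the masks look unrelated to the holes, check the channel order and that dark areas are being selected.
5. If the masks look right, check what is reported. The macro may count only holes beneath cells or divide by cell area, whereas your colleague sees the whole field and may score higher simply where there are more cells. Holes away from cells, left by migration or released proteases, can respond differently to treatment. If you see more than on a coverslip without cells, count them separately per cell-free area at matched cell density.

Tune the settings blind to treatment, then rerun everything unchanged, comparing degraded area per cell (and any separate distant count) within each experiment. If they still disagree, send the facility the macro and a few failing originals. The blind scores remain usable meanwhile.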